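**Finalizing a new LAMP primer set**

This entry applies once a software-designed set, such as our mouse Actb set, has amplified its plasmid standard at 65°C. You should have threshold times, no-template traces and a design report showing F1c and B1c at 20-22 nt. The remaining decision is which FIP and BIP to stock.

1. Shorten both F1c and B1c at their 5′ ends, because default lengths are often slower or noisier.
2. Make pairs near 17, 15-16, 14 and 12 nt (stem Tm roughly 57, 52, 47 and 40°C), since each set has its own optimum.
3. Keep everything else constant to isolate the effect.
4. Incubate replicate positives and blanks for 90 minutes to expose late background.
5. Select by cleanest worst blank, then speed, since the quickest pair may misfire.
6. Verify with about 20 negatives and dilutions in sample matrix, because these ranges are provisional.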